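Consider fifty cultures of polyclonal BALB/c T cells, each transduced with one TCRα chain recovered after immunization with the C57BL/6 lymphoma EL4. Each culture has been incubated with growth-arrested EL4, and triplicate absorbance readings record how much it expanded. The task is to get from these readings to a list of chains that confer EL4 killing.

Start with what produces a reading. Absorbance rises when T cells both recognize a stimulator and receive enough stimulation to divide. Killing also needs recognition, but it needs no division. A flat reading therefore fits either an irrelevant chain or a killer that the tumor stimulates poorly.

Separating these cases calls for the same MHC on another stimulator. C57BL/6 splenocytes carry H-2b and include professional antigen-presenting cells, which plausibly explains why they reveal additional chains. They may lack some EL4 antigens, however, so run both stimulators in parallel.

Let T and S be the chains passing against tumor and splenocytes. Passing means significantly exceeding the chain's own syngeneic and unstimulated backgrounds, plus the allogeneic responses of untransduced and vector-only cells. Since each set is incomplete, **candidates = T ∪ S**.

Splenocytes also carry antigens absent from EL4, so killing must decide. Incubate candidates 2:1 with untreated fluorescent EL4 for 24 hours, add propidium iodide, and calculate dead targets divided by all targets. Retain chains that significantly outkill control T cells and spare a BALB/c tumor.

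Using T alone can lose about half the killers. That figure is tentative, so count your splenocyte-only killers and test some double negatives too.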